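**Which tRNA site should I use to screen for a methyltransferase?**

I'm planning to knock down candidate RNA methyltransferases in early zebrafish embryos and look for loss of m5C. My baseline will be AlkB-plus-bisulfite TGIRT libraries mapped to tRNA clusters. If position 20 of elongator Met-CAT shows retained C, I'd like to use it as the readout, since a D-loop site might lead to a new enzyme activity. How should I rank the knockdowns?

**Best answer**

Find out which transcripts supply that C before building a screen on it. Met-CAT does retain C at position 20 in these libraries, but it pools C20 and U20 members. The likely source is modified U20 that TGIRT misreads, although real m5C or incomplete conversion is still possible. You could be hunting an enzyme for a mark that isn't there.

Ignoring other miscalls, C/(C+T) ≈ f·m + (1−f)·e, where f is the share of C-encoding transcripts, m is their conversion-resistant fraction, and e is the rate at which U members read as C. A knockdown that shifted f or e could look like a hit without touching m5C. Dividing by f would only enlarge the U contribution.

Here is what I would do first.

1. List the base at position 20 in every expressed member. Put the m5C call and the dilution correction on hold.
2. Split your baseline RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. The first two show what reads as C without conversion and whether AlkB removes the m3C20 signature.
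3. Try sorting reads by member, using differences elsewhere that survive bisulfite. Don't use position 20, which would make the test circular, or other C/T differences, which conversion obscures.
4. Count C and T at position 20 for each group in each library. Divide pooled retention by f only if U members measurably read almost entirely as T. Any later knockdown needs its own measurement, because e doesn't transfer between samples.

If U20 members read as C without bisulfite and only they show C after it, report an artefact and drop this readout. If you can't separate the members, record unresolved retention and choose a site where every expressed member encodes C. If C20 members retain C while nearby cytosines convert, check for leftover m3C and validate the site independently. Once it passes, rank your knockdowns by loss of retention within the C20 group.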